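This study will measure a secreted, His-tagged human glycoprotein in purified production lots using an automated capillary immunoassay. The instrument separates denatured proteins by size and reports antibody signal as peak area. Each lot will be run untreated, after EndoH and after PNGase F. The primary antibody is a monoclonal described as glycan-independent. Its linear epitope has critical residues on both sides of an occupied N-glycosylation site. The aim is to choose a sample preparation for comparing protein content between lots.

The PNGase F preparation will not be the default for quantification, although it should produce the most uniform protein. We will plan for its peak to be small or absent with this antibody.

The enzyme leaves aspartate wherever it releases a glycan from asparagine, and here that places a new negative charge between the antibody's contacts. Neither glycan independence nor the site's absence from the critical residues shows that this change is tolerated. Running the protein in a capillary does not remove the risk. Evidence for such losses is narrow and the charge explanation is unproven, so we will validate this antibody as follows.

1. We will map all occupied sites within and beside the full epitope. Predicted traces will show a dashed peak at backbone mass, labelled as present but possibly undetected.
2. We will assess EndoH separately. It retains the asparagine and one sugar, so recognition may persist. Mixed glycans may give a broad profile, which we will integrate in full, while mostly complex glycans will shift little.
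3. We will split every preparation among the monoclonal assay, an anti-His assay and a Coomassie gel. The gel will include PNGase F alone, which runs near 35 kDa.
4. Within the linear range, we will divide monoclonal area by anti-His area and compare each digest with its untreated partner.
5. A missing monoclonal peak with preserved tag signal and stained protein will be scored as lost recognition. Two blank immunoassays with a stained band will prompt checks of capillary loading and immobilization. If the stained band is also absent, we will suspect protein loss.
6. If the cause must be established, we will compare binding to epitope peptides bearing asparagine or aspartate at the site.

Lot comparisons will use the tag signal unless the monoclonal is shown to track protein amount in the chosen preparation.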